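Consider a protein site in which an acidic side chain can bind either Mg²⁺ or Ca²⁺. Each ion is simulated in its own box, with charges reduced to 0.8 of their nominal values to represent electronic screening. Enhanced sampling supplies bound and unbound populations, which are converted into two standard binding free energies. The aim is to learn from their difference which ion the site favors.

Fit each ion's scaling factor to experimental acetate binding before subtracting anything. Simulated populations reflect the chosen charges, so each calculated free energy equals the true value plus a model error, e. Hence:

Calculated ΔG°(Mg) − ΔG°(Ca) = true difference + e(Mg) − e(Ca).

Cancellation requires equal errors. At 0.8, calcium can be underbound, leaving about 3 kJ/mol falsely favoring magnesium at one carboxylate. Start instead from 0.85 for calcium and 0.80 for magnesium, scaling partners likewise and maintaining neutrality. Check these provisional values with acetate, rerun the protein, and accept only selectivity clearly beyond acetate's.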